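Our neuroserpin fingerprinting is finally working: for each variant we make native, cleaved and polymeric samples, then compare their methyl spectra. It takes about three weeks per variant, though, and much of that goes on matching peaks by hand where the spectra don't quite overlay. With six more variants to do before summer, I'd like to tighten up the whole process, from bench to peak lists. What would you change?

I'd stop matching each variant from scratch and remove avoidable differences between samples. First spend a day on your finished datasets. Uniform offsets suggest referencing, shifts near histidines suggest pH, and recurring clusters may reflect the cleavage site or real structural differences. In antitrypsin, cutting upstream of P1-P1′ shortens the inserted strand and shifts methyls near the base of sheet A. Neuroserpin may differ, but if your mismatches cluster there and your cut is upstream, try one reference cut at its own P1-P1′ bond.

1. Work in pairs of variants, expressing the next pair while recording the current one. Split each preparation three ways, with about half going to polymer.
2. Pilot cleavage and polymerisation on 50 µg portions, since variants differ in stability. Confirm the cut by intact mass and remove residual monomer from polymers.
3. Dialyse each trio together, using one buffer stock for the whole campaign, and add DSS.
4. Record each trio in one session with saved parameters and a calibrated temperature, then process with one NMRPipe script.
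5. Keep a master list for each state in CcpNmr or POKY. Transfer native to native and cleaved to cleaved, then seed each polymer list from its own cleaved spectrum.
6. Automatically accept unique, mutual nearest matches, starting at 0.03 ppm for proton and 0.2 ppm for carbon. Inspect only the leftovers, and leave ambiguous ones flagged unless they affect your conclusion.

Test the matching on a variant you did by hand before trusting it. For crowded regions, broaden the monomer spectrum to the polymer linewidth, which often reveals that an apparent shift is just two peaks merging.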